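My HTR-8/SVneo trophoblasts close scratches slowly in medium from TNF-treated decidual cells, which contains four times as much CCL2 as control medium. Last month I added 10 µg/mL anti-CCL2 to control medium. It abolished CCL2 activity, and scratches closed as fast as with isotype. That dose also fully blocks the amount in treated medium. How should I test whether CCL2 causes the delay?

Most people would use one saturating dose, and you should too. Saturation can hide a rescue when cells need baseline chemokine to migrate, because removing all of it slows them as well. Your control cells closed normally under full blockade, so that concern does not apply.

Run both media with 10 µg/mL antibody or matched isotype, using independent batches. Recovery toward the isotype control's closure implicates CCL2. If closure stays slow, excess CCL2 alone is unlikely to explain the delay.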